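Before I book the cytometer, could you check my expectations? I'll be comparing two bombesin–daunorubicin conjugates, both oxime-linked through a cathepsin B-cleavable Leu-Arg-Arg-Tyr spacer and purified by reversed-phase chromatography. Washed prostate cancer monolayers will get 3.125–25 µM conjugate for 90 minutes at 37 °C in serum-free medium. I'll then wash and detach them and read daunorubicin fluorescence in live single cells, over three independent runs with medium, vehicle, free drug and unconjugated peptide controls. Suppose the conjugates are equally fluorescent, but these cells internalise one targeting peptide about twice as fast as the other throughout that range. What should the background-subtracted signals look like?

The step I would look at first is detachment. If you use trypsin, it can cut at the arginines in your spacer as well as digesting surface proteins. However, it cannot reach conjugate already inside live cells. It will mainly release label from the outside, which helps, because these cationic peptides can stick to membranes. The released fragments would be dilute and present only briefly after washing, so they should add little. Residual surface signal would have to rival the internal signal to pull a twofold difference down to about 1.5-fold, which is unlikely after washing and trypsinisation.

Next is the chromatography. Acidic eluents and subsequent storage can damage daunorubicin conjugates, and any free drug matters disproportionately because it enters cells readily without a receptor. For illustration, 1% free drug entering fifty times faster would add half as much signal as the slower conjugate. But reversed-phase purification should remove free daunorubicin, and the oxime is stable over 90 minutes in neutral medium. Leaving out serum also limits extracellular spacer cleavage. Unless your stocks have deteriorated, I would not expect much contribution.

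Finally, cathepsin B changes the fluorescent species, and daunorubicin fluorescence depends on its surroundings, particularly DNA binding. Here the shared linker should yield the same oxime-linked amino acid or short peptide fragments from both conjugates, so quenching and efflux should affect them similarly. Those effects do make free daunorubicin a poor calibration standard for absolute uptake, although it remains a useful positive control.

You should see background-subtracted fluorescence rise with concentration, with the faster conjugate giving roughly twice the signal of the slower one at each dose. The curves need not be linear, and the ratio will be least precise at 3.125 µM, nearest to autofluorescence. Compare median intensities rather than percentage positive, which can saturate, and go ahead with the booking.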